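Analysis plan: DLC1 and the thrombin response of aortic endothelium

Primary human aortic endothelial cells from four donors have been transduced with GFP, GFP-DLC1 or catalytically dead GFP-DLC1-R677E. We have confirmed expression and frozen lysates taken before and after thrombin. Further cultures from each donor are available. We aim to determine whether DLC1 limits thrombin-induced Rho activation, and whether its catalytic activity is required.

The customary endpoint, RhoA-GTP pulled down from lysates, risks a false negative because DLC1 can suppress Rho at the basal membrane without reducing the cellular total. We will therefore coexpress dT-2xrGBD, which relocates to endogenous active Rho, and image that membrane by total internal reflection fluorescence microscopy. Our primary endpoint is F(t)/F0 at 2 minutes after thrombin: background-subtracted mean footprint intensity divided by the same cell's prestimulus mean. Constructs will be compared within donors. A flattened wild-type response, with both controls rising, will indicate GAP-dependent inhibition even if the lysates show full activation.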